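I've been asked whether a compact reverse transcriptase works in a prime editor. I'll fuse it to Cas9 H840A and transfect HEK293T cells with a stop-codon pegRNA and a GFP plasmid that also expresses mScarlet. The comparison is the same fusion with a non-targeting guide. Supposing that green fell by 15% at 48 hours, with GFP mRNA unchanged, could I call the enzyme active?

Uneven transfection is the obvious worry, but mScarlet on the same plasmid lets me correct for it.

What bothers me more is that I'm testing one domain with a control that keeps the entire protein off the gene. Anything the rest does on arrival gets assigned to that domain. Cytometrists face this when mast cells bind antibodies regardless of specificity: a tube without the antibody makes the staining seem meaningful. My fusion could bind and nick GFP with a useless reverse transcriptase, so I might invent an activity outright.

I couldn't call it active, then. Targeted nickase alone can reduce reporter protein without writing anything, and can do so with steady mRNA. I'll run H840A with no reverse transcriptase, paired with the identical pegRNA, to see how much green disappears anyway. I'll also take DNA from all three groups at 48 hours for deep sequencing. Activity requires exact intended edits above the control levels, and their share of aligned reads will be my efficiency.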